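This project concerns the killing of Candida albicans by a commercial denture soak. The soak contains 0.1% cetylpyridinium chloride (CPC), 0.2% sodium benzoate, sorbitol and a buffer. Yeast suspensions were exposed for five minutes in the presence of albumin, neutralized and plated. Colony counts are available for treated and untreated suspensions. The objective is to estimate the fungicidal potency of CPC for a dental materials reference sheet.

**Interpretation.** Existing counts will be attributed to the soak. They may considerably understate CPC, because excipients can inhibit an active, and replication cannot expose that bias. By mM = 10,000 × percent (w/v) / molecular weight, the soak holds about 14 mM benzoate, a suspected antagonist, against 3 mM CPC.

**Primary estimate.** Potency will come from a new arm containing 0.1% CPC alone. Parallel arms will contain CPC plus benzoate, the vehicle, the reconstructed soak and the purchased soak, with concentrations, pH, albumin and timing matched. Prompt neutralization, yeast recovery and neutralizer safety will be verified throughout.

**Contrasts.** The outcome will be log10(control count / treated count), with controls handled identically. A decrease on adding benzoate that exceeds replicate variation will count as antagonism. Pairs that both yield no colonies will be repeated with shorter exposure. Disagreement between the reconstructed and purchased soaks will prompt checks of CPC content and other ingredients.

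**Limits.** Support for benzoate antagonism is narrow and comes from virus work. These contrasts will test it in yeast, and no correction factor will be borrowed.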